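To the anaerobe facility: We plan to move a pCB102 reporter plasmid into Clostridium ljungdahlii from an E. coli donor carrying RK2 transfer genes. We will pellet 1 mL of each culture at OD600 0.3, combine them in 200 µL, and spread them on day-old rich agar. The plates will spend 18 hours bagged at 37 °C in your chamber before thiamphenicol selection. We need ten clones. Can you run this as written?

We would like to revise the mating first. Your transfer requires two cells to stay touching, yet they will spend the night in a film of liquid. Partners that can float apart probably complete fewer transfers than partners stranded together as a surface absorbs their water.

Day-old agar takes up liquid poorly, and the bag stops evaporation. In C. ljungdahlii, wetter matings give fewer transconjugants. Even a good mating converts only about two recipients per million, so with just 1 mL of culture you could miss your ten clones and blame a sound construct.

Please send rich, antibiotic-free 1.5% agar plates that have aged for two weeks, or have stood unsealed and inverted at 37 °C for one to two days. A few minutes in a hood is unlikely to be enough. We will make them anaerobic, harvest about 40 mL of each culture, and spread the combined cells in as near 100 µL as we can. They will then incubate for your 18 hours without a bag, so that the mixture dries completely.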